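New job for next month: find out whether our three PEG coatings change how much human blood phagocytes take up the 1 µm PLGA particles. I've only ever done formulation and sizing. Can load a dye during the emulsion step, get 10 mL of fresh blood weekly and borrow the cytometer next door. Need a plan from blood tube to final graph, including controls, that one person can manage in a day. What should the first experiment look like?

Run a whole-blood assay comparing the three coatings with uncoated PLGA. Load DiD, wash well, and check size, brightness and dye leakage in plasma beforehand. Arrange blood-handling approval and training.

- Collect into heparin, since EDTA inhibits uptake.
- Mix 100 µL blood with 5 million particles, in triplicate, for 30 minutes at 37°C.
- Include particle-free blood, particle supernatant, and each formulation on ice and with cytochalasin D (10 µM, 30 minutes' pretreatment) to estimate surface binding.
- Chill, stain CD14 and CD66b for 20 minutes, lyse red cells, wash and fix.
- Collect 2,000 monocytes per tube, with your neighbours helping on compensation.

Graph percentage positive and brightness-corrected fluorescence by coating, separately for neutrophils and monocytes, eventually with five donors as paired points. If everything approaches 100%, shorten to 10 minutes.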